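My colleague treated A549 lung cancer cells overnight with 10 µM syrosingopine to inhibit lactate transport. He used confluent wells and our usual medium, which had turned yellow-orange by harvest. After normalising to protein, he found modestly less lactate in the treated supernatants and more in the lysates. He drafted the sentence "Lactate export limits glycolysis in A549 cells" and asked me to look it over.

The claim is premature. Both this dose and yellowing medium can acidify cells, slowing glycolysis directly. He should repeat with stronger buffering, follow intracellular pH, and compare sustained output slopes with permeability measured by rapid lactate washout. Matching fractional declines without cellular acidification would support his sentence.

High lysate lactate settles nothing, since build-up can largely overcome partial inhibition, as in pancreatic cancer lines. Outcomes differ across laboratories, so he must check A549 itself: reduced output can persist in breast cancer and osteosarcoma lines, and lactate alone slows mouse T-cell glycolysis.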